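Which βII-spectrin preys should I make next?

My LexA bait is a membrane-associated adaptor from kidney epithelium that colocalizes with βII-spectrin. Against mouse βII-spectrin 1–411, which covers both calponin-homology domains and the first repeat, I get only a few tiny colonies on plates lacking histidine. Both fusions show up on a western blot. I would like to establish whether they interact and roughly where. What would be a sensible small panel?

Most people would first drop CH1 and test the remaining domains whole. That protects folding, but the first helix of CH2 can itself suppress binding, so every prey with intact CH2 may look nearly negative. Your most useful construct starts inside that domain. Losing the helix as well as CH1 can turn a barely visible interaction into a strong one.

1. Mark the helices and domains on a structure or alignment, and check your numbering.
2. Make 185–411. This removes CH1 and the helix while retaining the rest of CH2, the linker and repeat 1, as a site may span their junctions.
3. Make 169–411, which restores the helix. This is your direct test of inhibition, and it will catch a partner that requires complete CH2.
4. Make 231–349 to narrow the site around the junction. Keep your existing 1–411 alongside in case CH1 contributes.
5. Spot all preys and empty-vector controls on 0, 1, 2, 5, 10, 20, 50, 100 and 200 mM 3-aminotriazole. Weak and strong pairs can look alike without it. Tolerance gives a ranking rather than an affinity, and the range may shift if you move to GAL4.
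6. Blot the weak preys. For positives, test bait point mutants and paralogues truncated at the equivalent position, because a partial fold can be sticky.
7. If possible, screen random fragments too. The shared region runs from the largest start to the smallest end among positives, though it may not bind alone. If many positives never extend past a particular residue, suspect an inhibitor beyond it, and use matched constructs to exclude library bias.

This cut has been tried with few partners, so let steps 2 and 3 tell you whether it helps yours. Even a strong yeast interaction may fail in pull-downs or co-immunoprecipitation, and you will need to test its importance in epithelial cells separately.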